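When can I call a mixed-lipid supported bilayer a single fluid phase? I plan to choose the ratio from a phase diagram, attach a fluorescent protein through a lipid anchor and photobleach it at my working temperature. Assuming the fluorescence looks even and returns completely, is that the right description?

That would establish only that the protein moves. At 37°C, neutravidin on 70:30 DMPC/DPPC recovers completely while lagging behind neutravidin on fully fluid bilayers. Limited imaging also shows unidentified features after coupling, small enough for fluorescence to miss. Protein-free phase diagrams can't exclude those.

Other mixtures need testing individually. Bleach replicates alongside a similarly coated fluid reference, keeping support, anchor fraction and temperature equal. If diffusion coefficient and mobile fraction both match, write "comparable mobility". Otherwise, report the gap. Add "uniform" only when AFM before and after coating supports it.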